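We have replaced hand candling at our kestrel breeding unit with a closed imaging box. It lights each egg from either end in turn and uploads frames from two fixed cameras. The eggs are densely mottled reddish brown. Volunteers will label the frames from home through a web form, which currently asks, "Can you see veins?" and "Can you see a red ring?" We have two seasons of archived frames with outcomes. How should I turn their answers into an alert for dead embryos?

Change the questions before you build the alert. Your cameras still look through mottled shell, which can obscure both veins and rings. Volunteers will truthfully answer "no veins" for healthy eggs, and the system will report deaths that have not happened. Ask about the rim of the air cell, which remains well defined while the embryo lives and loses definition as the contents decay.

1. Keep both views, and display them beside archived frames of the same age and known status.

2. Make this the main question: "In the blunt-end frame, what does the line between the bright pocket and the dark contents look like?" Map "sharp and smooth" to alive, "blurred or only a vague hollow" to not alive, and "poor image" to a new capture. State on the form that an egg can be alive without visible veins.

3. When a volunteer is unsure, show the pointed-end frame. Ask whether the shadow has a distinct edge and whether it is evenly dark. Each supports life. Do not score its size, since broken-down yolk can fill much of the view.

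4. Review the eggs that hatched to find the age at which the rim is consistently sharp, and suppress alerts before then. Infertile eggs will also trigger alerts, so check their early frames. Fertile eggs should have shown an expanding shadow with a clear outline.

5. Run a blind pilot on archived frames that are not among the displayed examples. Calculate each volunteer's proportion correct for living embryos and for dead ones, plus kappa between volunteers. Compare the questions by logistic regression against true status, allowing for volunteer and repeated frames of each egg. Support for this cue comes from ibis at one facility, where it was used alongside other features, so its performance in your box is unknown.

6. Let an alert trigger only an inspection. An experienced breeder should candle the egg for halted growth, a shadow that shifts, and fluid moving into the air-cell area when it is gently tilted.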